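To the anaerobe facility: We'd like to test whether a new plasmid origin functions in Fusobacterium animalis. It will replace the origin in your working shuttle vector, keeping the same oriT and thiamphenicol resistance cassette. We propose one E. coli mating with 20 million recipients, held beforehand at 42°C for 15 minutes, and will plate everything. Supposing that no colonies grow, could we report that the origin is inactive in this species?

A silent resistance marker would ordinarily be the first suspect, but you are keeping a cassette that already works in this host.

The difficulty is that you would be interpreting an absence, when even success is rare. An empty plate is informative only if a working construct would have produced plenty of colonies. A stimulating treatment taken from other bacteria doesn't guarantee that, since organisms differ in what they respond to.

Untreated F. animalis gives around 10^-8 to 10^-7 transconjugants per recipient, and you shouldn't count on your heat step to improve it. A perfectly good origin would therefore average 0.2 to 2 colonies. It would leave the plates blank between about one time in seven and four times in five, and you could discard a useful replicon.

We suggest replacing the heat with 15 minutes in 12% ethanol, applied to the recipient and washed away before mixing. This improves transfer about fourfold, although the evidence is limited to one strain and the cause is unknown. We would first check it against heat and no treatment using the parent vector.

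Ethanol alone won't rescue so small a test. Use five billion recipients per plasmid, which should give 50 to 500 parent-vector transconjugants even untreated, and run both plasmids side by side on three independent cultures. If the parent consistently delivers and yours gives none, you can report that the new origin fails to establish detectably in this strain under those conditions.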